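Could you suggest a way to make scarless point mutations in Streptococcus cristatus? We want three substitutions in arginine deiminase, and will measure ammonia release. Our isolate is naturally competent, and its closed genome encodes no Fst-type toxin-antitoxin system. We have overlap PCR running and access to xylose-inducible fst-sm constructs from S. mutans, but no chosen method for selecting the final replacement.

A resident antitoxin is the usual concern, and your genome sequence largely disposes of it.

What remains is that these constructs were made to work in somebody else's organism. Any system that has to stay quiet until triggered and then halt growth is finely adjusted, and the adjustment may not survive a change of species. Your unedited intermediate could then grow straight through the xylose, leaving you to sequence colony after colony without finding a substitution.

For S. cristatus this is only a suspicion. But one repressor residue can decide the outcome: XylR(A7T) selects about a thousandfold in S. gordonii and XylR(A7S) hardly at all, although they match in S. mutans. Nobody is sure why.

Try the system, but obtain both versions and verify their sequences. Place each at the deiminase locus, then plate dilutions of several clones with and without 1% xylose. Keep a normally growing clone with at least a thousandfold difference. If both give ratios near one, try another variant, and use a second locus to tell a host problem from a site problem.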